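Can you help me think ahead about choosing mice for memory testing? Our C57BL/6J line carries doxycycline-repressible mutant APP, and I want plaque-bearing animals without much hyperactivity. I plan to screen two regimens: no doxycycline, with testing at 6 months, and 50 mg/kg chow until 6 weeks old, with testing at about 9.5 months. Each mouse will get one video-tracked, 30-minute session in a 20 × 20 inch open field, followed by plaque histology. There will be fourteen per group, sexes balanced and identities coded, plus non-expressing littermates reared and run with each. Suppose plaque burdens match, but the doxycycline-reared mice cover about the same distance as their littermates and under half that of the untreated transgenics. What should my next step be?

The main question is whether the lower activity comes from delaying APP expression or simply from testing mice that are 3.5 months older. For age to explain it, locomotion would have to fall by more than half between 6 and 9.5 months, whereas C57BL/6J mice usually slow only modestly over that interval. The littermates also provide a direct check, because they share the age and diet of their transgenic siblings. Ordinary ageing would slow both, leaving a hyperactive transgenic still well ahead. Here that gap has disappeared, and a selective loss of hyperactivity with age would be a strained explanation.

Another possibility is that doxycycline left the transgene lastingly suppressed, giving quiet mice with little pathology. The matched plaque burdens argue strongly against this, and about eight months off the drug is ample for washout. The simpler reading is that suppressing APP during early postnatal development avoids much of the hyperactivity while still allowing amyloid to accumulate later.

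The next step is therefore to adopt the delayed regimen and begin memory testing. Rear the cohort on 50 mg/kg doxycycline chow until 6 weeks, switch to normal chow, and test at about 9.5 months alongside identically reared non-expressing littermates, ideally including transactivator-only animals. Record distance or swim speed during the task and confirm plaques afterwards. These mice meet both selection criteria, and the new experiment will establish whether they have a memory deficit.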